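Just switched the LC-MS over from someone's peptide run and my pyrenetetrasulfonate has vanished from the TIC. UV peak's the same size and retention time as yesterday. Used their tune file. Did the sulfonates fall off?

No, the same retention time and UV area mean your compound is almost certainly intact. The peptide tune is very likely running in positive mode, and you need negative electrospray. Reload yesterday's tune and MS method if you have them, and reinject a standard.

If you have to rebuild the settings, check these in order:

- Set negative polarity, starting at about 2.5 kV on the capillary. Check the acquisition method too, since it may override the tune.
- Scan from about m/z 100 to 650. Peptide methods often start at 300 or 400, which misses your multiply charged ions. Extract m/z 520.9, 259.9, 173.0 and 129.5 for charges one through four. The singly charged ion may be weak, and sodium adducts are common.
- Soften the source, starting at a cone voltage of about 15 to 25 V or your instrument's equivalent, with collision energy at its minimum. Harsh settings can knock off SO3 after the UV detector, giving losses of 80 divided by the charge. Retune the ion optics for low masses as well.
- Look for leftover TFA, which strongly suppresses negative ion signals. Big background ions at m/z 113 and 227 give it away. If they're there, use fresh mobile phases, flush the lines to waste with water/acetonitrile, and clean the spray shield or cone.

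Judge the result from extracted ion chromatograms, because a perfectly good peak can be buried in the TIC. If even the usual background ions are missing, check that the line from the UV detector is connected to the source and that it is spraying. Check the divert valve timing too, as peptide methods often send the first few minutes to waste, just where your compound may elute.

Still nothing? Infuse about 5 to 10 µM standard in 1:1 water/acetonitrile with 5 mM ammonium acetate. A good signal points to plumbing or suppression from the LC, and lets you optimize and save your own tune.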